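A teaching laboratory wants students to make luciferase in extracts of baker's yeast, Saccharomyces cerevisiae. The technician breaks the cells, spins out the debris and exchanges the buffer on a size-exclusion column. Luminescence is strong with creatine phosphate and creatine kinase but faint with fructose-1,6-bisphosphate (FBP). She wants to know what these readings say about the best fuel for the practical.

Light reflects protein made, which depends on ATP regeneration. As a rough model, write yield as Y = C × R, where C is a fuel's yield in crude extract and R is the factor by which the column changes it.

Creatine phosphate regenerates ATP in one step through an added enzyme. FBP needs the extract's glycolytic pathway, including small molecules that the column probably removes. Its R may therefore be much smaller.

Dividing gives Y(FBP)/Y(creatine) = [C(FBP)/C(creatine)] × [R(FBP)/R(creatine)]. A low ratio could thus mean either a poor fuel or a damaging preparation. Adding NAD and phosphate cannot be assumed to equalise R, because the missing components are unknown, and NAD can even lower crude yields.

It follows that C must be measured directly. Remake the extract, leave half unfiltered, and assay both fuels in both halves at 20 mM with 35% extract, one reporter and no-template blanks. Tune each fuel separately, and choose crude extract with FBP if it at least ties across fresh batches.

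In Pichia, limited evidence suggests FBP can then lead about twofold. It works in Saccharomyces, but an advantage there is unproven.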